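Thiol labelling is meant to make plasma's sulfur compounds visible in chromatography. I read that adding acid looks like the end of the reaction, yet the peak from a cysteine and vitamin B6 adduct grows for hours afterwards, probably because acid opens its ring to leftover label.

My other reading concerned respiratory syncytial virus used as antigen. A few days in the refrigerator can let its F protein refold, so antibodies to the original shape barely bind although the protein is still there. One signal rises and the other falls, but each depends on how long the sample has waited.

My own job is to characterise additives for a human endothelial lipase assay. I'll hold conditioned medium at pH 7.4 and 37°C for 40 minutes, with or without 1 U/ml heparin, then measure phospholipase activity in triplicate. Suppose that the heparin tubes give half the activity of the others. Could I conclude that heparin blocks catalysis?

My tubes also have a history before the reading. Active lipase corresponds to the original F protein, although I can't say that it refolds, and a single endpoint confuses how well an enzyme works with how much has lasted. Heparin at this dose is known to reduce the half-life from roughly 25 minutes to 15, by an unexplained route. That leaves about 16% against 33% at 40 minutes, enough to produce the whole supposed result.

So I couldn't claim a catalytic block. I'll follow both conditions at 0, 5, 10, 20, 30 and 40 minutes and fit their half-lives. I'll also add heparin to an incubated control just before reading. An instant drop would suggest interference in the assay, whereas a gap that opens only during incubation would mean faster inactivation. Any other additive tested with heparin will need a heparin-only baseline of the same age.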